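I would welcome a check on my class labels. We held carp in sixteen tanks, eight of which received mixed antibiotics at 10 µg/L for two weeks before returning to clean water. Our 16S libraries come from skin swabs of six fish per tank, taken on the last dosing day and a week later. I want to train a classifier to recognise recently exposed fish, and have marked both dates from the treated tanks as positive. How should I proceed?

Keep your labels and run an ordinary supervised analysis. Counting washout samples as positive causes trouble when the material is tank water, whose community can resemble controls within a week, plausibly because exchange carries away both drug and suspended bacteria. Your libraries come from skin, where changes can outlast dosing, and recent exposure is exactly what you want to predict.

1. Mark swabs from treated tanks positive on both dates, and all control swabs negative. Keeping controls from both days prevents ordinary drift from standing in for treatment.
2. Bring the libraries to equal read depth and fit a simple model, such as penalised logistic regression on transformed genus abundances.
3. Hold out whole tanks, keeping all their fish and both dates together. Tankmates are not independent replicates.
4. Select features and tune the model inside the training folds.
5. Report sensitivity and specificity for each date, with uncertainty calculated by resampling tanks.

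The second date will show how well recognition holds after one week. Claims about longer intervals would need later swabs.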